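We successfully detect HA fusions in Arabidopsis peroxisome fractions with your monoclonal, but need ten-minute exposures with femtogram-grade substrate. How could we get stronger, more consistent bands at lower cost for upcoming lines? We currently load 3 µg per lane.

Start by loading 10 to 15 µg per lane, as 3 µg is light for a scarce fusion. Together with good transfer, that may let you use a cheaper, mid-sensitivity substrate.

1. Concentrate dilute fractions by methanol/chloroform precipitation, which also removes sucrose. If material is scarce, use narrower wells.
2. Transfer to PVDF, using 0.2 µm pores for small proteins, and stain both membrane and gel to check for losses.
3. Try the primary at 1:500, 1:1,000 and 1:2,000 overnight at 4 °C in 3% milk in TBST. Incubating in a sealed pouch saves antibody.
4. Use fresh HRP secondary at around 1:10,000 with mid-sensitivity substrate, and keep azide out of it because it inhibits HRP.
5. Freeze samples in single-use aliquots, include one reference sample on every gel, and normalise to total protein.

Before making more lines, blot total extract beside the peroxisome fraction and probe for HA and catalase, using lighter loads for catalase. If both enrich similarly, the fusion is simply scarce, so screen for stronger expressors. If catalase enriches but HA doesn't, suspect poor import, loss during isolation or loss after import. HA fusions can enter peroxisomes yet barely accumulate, and longer tags may worsen this. That isn't established for every protein, so test triple HA against single HA before adopting it. The tag should leave a C-terminal PTS1 free and sit downstream of any PTS2 cleavage site. If neither enriches, improve the preparation first.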